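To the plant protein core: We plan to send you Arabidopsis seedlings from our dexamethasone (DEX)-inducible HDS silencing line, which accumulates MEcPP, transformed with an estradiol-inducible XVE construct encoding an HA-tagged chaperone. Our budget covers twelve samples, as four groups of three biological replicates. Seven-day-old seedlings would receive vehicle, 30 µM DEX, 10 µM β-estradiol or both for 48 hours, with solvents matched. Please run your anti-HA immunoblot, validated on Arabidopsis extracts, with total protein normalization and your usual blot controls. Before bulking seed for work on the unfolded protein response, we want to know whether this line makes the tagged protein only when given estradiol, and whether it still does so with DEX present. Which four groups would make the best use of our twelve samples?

Your two questions concern leakiness and compatibility, so I first wonder whether either steroid could act on the other's switch. XVE uses an estrogen receptor binding domain, whereas DEX systems use a glucocorticoid receptor domain. These discriminate well between the two ligands, and I have no reason to expect seedlings to convert DEX into an estrogen. If DEX or the resulting MEcPP did somehow activate the transgene, your DEX-only group would reveal it, while the vehicle group would reveal expression without either inducer.

Next I consider what silencing could do to the chaperone. Small RNAs directed against HDS should not recognize an unrelated transcript. However, restricting the MEP pathway stresses plastids, and MEcPP can affect the unfolded protein response, so the tagged protein might be made or degraded at a different rate. That could weaken the band even with XVE working normally. For your purpose, though, what matters is whether the protein accumulates under those conditions, and comparing estradiol alone with both steroids tests that directly. You would only need a line lacking the silencing construct if you wanted to explain a difference.

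On the blot itself, a cross-reacting plant protein could be mistaken for leakiness, but our antibody is validated on Arabidopsis extracts and will run with our usual controls. I would not give up a group for untransformed seedlings. Plastid stress might lower Rubisco and shift the normalization somewhat, but that should not turn a clear band into an absent one. Matched solvents take care of vehicle effects, and 48 hours should be ample for induction.

I expect a band with estradiol and with both steroids, and little or none in the other groups, where a blank lane means below our detection limit. I am less sure about basal expression, which varies with the insertion, than about the design, in which I am confident. Three replicates are enough for the large differences that would decide whether you bulk this line.

Please send the four groups you proposed: vehicle, DEX, estradiol and both, with three biological replicates each.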